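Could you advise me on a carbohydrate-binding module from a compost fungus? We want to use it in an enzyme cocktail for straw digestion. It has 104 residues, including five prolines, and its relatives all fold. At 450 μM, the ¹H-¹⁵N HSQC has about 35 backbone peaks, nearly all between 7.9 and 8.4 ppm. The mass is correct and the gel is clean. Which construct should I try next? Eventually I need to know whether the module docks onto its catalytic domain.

Spectra like yours arise either when a chain is unfolded or when folded molecules stick together. Large clusters tumble slowly, which broadens the core signals away and leaves only the mobile segments visible. Neither your gel nor your mass measurement would normally detect noncovalent clusters.

Keep this construct for now. You should have 104 − 5 − 1 = 98 backbone peaks, so most are unaccounted for.

Dilute a portion to about 20 μM, collect many more scans, and look near the noise. Then add CHAPS stepwise to about 10 mM at fixed pH and temperature, counting dispersed and total peaks each time. Be sure to try low concentration and detergent together. If many outlying peaks emerge, the module is probably folded, and you should use the gentlest condition that approaches 98. Consider new boundaries if an almost complete, sharp set stays bunched.

CHAPS might interfere with docking, so also test without it. Add a slight excess of unlabeled module to ¹⁵N-labeled catalytic domain and watch for fading as well as movement, with a nonbinding module as a control.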